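Native immunoblots are meant to show how much Sigma-1 receptor is assembled into complexes. An antibody that looks clean on denaturing blots can give an extra top band on heavily loaded native ones, even without the receptor. Its source is unknown, but counting it exaggerates assembly. Specificity established in one setting need not survive a move to another.

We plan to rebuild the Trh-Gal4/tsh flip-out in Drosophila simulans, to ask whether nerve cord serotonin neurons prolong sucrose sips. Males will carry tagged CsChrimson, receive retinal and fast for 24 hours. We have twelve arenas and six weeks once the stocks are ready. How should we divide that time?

The schedule relies on a selective tool staying selective in a new host. Whatever else it picks up gets counted as target, so labelled brain cells, like the top band, could inflate the cord's apparent role. Unlike a band, they cannot be left out during analysis, because each fly gives one combined response.

In D. melanogaster, this intersection retains a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons, the former apparently sugar-responsive, judging by position. Longer sips in starved flies can be assigned only to all three groups together. Suspect this in simulans, and schedule accordingly.

1. Begin by imaging the effector with serotonin co-staining in several test males, counting SEL and PLP cells.
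2. Run behaviour next, naming every labelled group in the conclusion.
3. If brain cells appear, plan a further round with their expression removed. Credit the cord only if the effect persists with the brain verifiably unlabelled.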